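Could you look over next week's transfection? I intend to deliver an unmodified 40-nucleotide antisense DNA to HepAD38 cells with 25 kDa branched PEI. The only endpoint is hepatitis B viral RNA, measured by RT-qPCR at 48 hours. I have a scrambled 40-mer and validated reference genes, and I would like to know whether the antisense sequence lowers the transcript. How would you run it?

Your usual design will serve. Branched PEI with non-targeting DNA of 30–40 nucleotides roughly halves surface antigen in HepAD38 medium, though neither does so alone, and that calls for another carrier when surface antigen is the readout. You are measuring only viral RNA, which those complexes leave unchanged.

Transfect the antisense and scrambled oligos in replicate at equal doses and PEI ratios. Harvest at 48 hours, treat the RNA with DNase and include controls without reverse transcriptase. Normalize to your reference genes and compare antisense with scrambled. Go ahead with PEI.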